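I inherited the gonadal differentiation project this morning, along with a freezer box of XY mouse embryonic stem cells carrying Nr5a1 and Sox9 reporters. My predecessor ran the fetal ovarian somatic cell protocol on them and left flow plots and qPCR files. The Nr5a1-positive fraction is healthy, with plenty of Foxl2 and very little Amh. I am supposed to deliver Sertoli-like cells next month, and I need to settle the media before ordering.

My first instinct is to drop BMP4, since it promotes ovarian fate in embryos. However, it is part of the gonadal induction medium, and working Sertoli-like cells develop with it present. Removing it would be an untested gamble. Pushing FGF9 to 100 ng/mL will not do the job either. What these cultures need is WNT inhibition.

Could I just omit the initial CHIR99021? No, I depend on it for Nr5a1 induction. I will leave everything before day 4 alone and then feed with **20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9**. My base will be supplemented Glasgow's medium with 10% KnockOut Serum Replacement, which is reportedly better than 15%.

I must order enough IWR1 for 20 μM, rather than the familiar 2 μM. The minimum effective dose is unknown, so any titration I run will include 20 μM.

Around day 8, I will collect Nr5a1-high, Sox9-high, PDGFRα-negative cells. Wells without inhibitor should have almost none. I will also check that Amh rises and Foxl2 falls in the Nr5a1-positive fraction.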